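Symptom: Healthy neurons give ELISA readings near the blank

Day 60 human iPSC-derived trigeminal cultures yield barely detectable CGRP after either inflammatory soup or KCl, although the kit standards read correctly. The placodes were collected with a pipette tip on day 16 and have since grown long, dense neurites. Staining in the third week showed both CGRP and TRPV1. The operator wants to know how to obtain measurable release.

Readings like these arise when placodes are separated from the flat cells around them. Those cells seem to keep developing nociceptors peptidergic. Without them, the neurons can look healthy while their early CGRP fades, so stronger stimulation is unlikely to help. Stain a mature well: continued RUNX1 and RET with no CGRP supports this diagnosis.

Correct the transfer in the next differentiation. At roughly day 15, release all cells in the dish with Accutase and dissociate them gently. Distribute 200,000 cells/cm², flat cells included, onto Matrigel. Feed with medium containing 2 µM forskolin, N2, B27 without vitamin A, 20 ng/mL BDNF and 0.2 mM ascorbic acid through at least day 55. Avoid untested sorting or antimitotic treatment. Rat astrocytes are no substitute, since they bring back CGRP expression and basal secretion without the response to soup.

This remedy has not been widely replicated, so verify it in your line. With forskolin matched, 24 hours of soup should give about three to five times the vehicle reading. Run 80 mM KCl for four hours alongside it.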